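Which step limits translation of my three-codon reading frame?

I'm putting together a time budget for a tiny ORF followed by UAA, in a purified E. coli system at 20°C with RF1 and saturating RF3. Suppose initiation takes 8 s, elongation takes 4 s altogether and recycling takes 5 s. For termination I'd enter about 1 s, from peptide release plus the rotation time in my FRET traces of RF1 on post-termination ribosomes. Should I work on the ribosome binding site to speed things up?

Replace your termination entry first, because it is likely to become the largest number in the budget.

Your traces show RF1 rebinding. When a ribosome with a peptide that short meets RF1 for the first time at 20°C, it takes around 30 s to rotate. The peptide comes off in about half a second, so neither your release assay nor your traces reveal the long wait. Saturating RF3 doesn't remove it.

Make complexes stalled at the stop codon with the peptide still on the tRNA. Start imaging, flow in labeled RF1 with RF3 and GTP, and measure from the first RF1 arrival to the FRET change marking rotation. Use six-minute movies and dyes that survive well beyond the wait. Enter the mean of those intervals without adding release time, which is already inside them. Do this at 20°C, since at 30°C the extra wait is only about a second and the ranking could change.

With your supposed numbers, the cycle grows from 18 s to roughly 47 s, and even instant initiation would save only about a sixth. Put your effort into termination before redesigning the binding site.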